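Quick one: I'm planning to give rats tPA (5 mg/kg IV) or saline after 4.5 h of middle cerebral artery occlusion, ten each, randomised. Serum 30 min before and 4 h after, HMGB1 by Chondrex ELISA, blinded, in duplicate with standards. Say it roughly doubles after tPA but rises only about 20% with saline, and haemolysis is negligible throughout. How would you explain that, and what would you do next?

Let's follow HMGB1 from the cell to the plate. It leaves necrotic neurons and activated glia, crosses a damaged blood-brain barrier, and joins whatever endothelium, leukocytes and platelets release. Some stays bound in tissue and some is cleared, largely by the liver. Ischaemia and surgery can account for the 20% rise with saline, while tPA could add to it by injuring vessels, opening the barrier and improving washout from damaged tissue.

Next we draw blood and let it clot. Platelets and leukocytes can release HMGB1 in the tube, and some may stay behind in the clot. Could tPA change that share? Its circulating half-life is minutes, so very little remains at 4 h, although effects on fibrinogen and platelets can linger. With matched clotting times and negligible haemolysis, a handling effect large enough to double the reading is unlikely. Plasmin can also cleave HMGB1, but that would more probably cost us signal in a sandwich assay.

Finally we reach the antibodies. Could they be seeing another serum protein? It would have to bind both capture and detection antibodies, rise specifically after tPA, and contribute nearly as much signal as the entire baseline. A steady background would only shrink the fold change, and we have no particular reason to expect an induced one that large.

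So we'd read this as tPA raising circulating HMGB1 after prolonged ischaemia, most plausibly through added neurovascular injury and release, although serum can't identify the source. Next we'd give tPA or vehicle to sham-operated rats to see whether the rise needs a stroke, and run a time course, including platelet-poor plasma, alongside brain HMGB1 staining, barrier leakage and brain haemoglobin. Then we'd block HMGB1 during tPA treatment to learn whether it drives bleeding or merely accompanies it.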